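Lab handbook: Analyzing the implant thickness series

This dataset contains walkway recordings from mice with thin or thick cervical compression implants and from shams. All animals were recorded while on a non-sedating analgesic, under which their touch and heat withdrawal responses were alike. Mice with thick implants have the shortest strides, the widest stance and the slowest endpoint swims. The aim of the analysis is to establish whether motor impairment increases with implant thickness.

1. Use the standard gait analysis for this series. Walkway rankings become unreliable when one group is more sensitive to pain, because protective stepping resembles weakness and can make stronger animals look worse. These recordings were made under analgesia with sensitivity matched across groups, so that cause is absent.

2. Select uninterrupted crossings with the group labels hidden. Pauses and turns distort paw placement, and blinding keeps expectations out of the selection.

3. Average stride length and stance width within each mouse. Repeated steps from one animal are not independent observations.

4. Compare both implant groups with the shams and with each other, giving confidence intervals. The shams account for the effects of surgery and medication, while the comparison between implants addresses thickness.

5. Interpret shorter strides and a wider stance as greater motor impairment. The thick implant group is also slowest in water, where the paws carry little weight, which supports the ordinary reading.

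6. State the analgesic regimen and withdrawal results in the report, so that readers can see why gait was a suitable measure.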